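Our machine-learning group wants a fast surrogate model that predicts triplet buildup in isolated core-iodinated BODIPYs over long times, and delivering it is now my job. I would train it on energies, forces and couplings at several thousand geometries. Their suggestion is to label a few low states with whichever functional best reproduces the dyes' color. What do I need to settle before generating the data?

My surrogate will inherit any error in its labels, and a test set made with the same functional won't expose it. So the main decision is how I choose that functional.

Color only tests the local bright excitation. B3LYP does well there, but in these molecules it drops the iodine (n,π*) states more than 1 eV too low, owing to their charge-transfer character. Those states and the C–I σ* states hold the large spin–orbit couplings. Training on low states alone wouldn't protect me, since the coupling they borrow during out-of-plane motion depends on where the iodine states lie.

I'll optimize with dispersion-corrected B3LYP/dhf-TZVP and an iodine pseudopotential, then obtain ten excited singlets and ten triplets from ADC(2), M06-2X and Tamm–Dancoff BHLYP. I'll line them up by orbital character and compare energies and couplings. Both functionals remove most of the (n,π*) error, although that doesn't establish better yields.

I'll accept BHLYP's poorer S1 energy and generate the training set with Tamm–Dancoff BHLYP-D3, labeling S0–S6 and T1–T10.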